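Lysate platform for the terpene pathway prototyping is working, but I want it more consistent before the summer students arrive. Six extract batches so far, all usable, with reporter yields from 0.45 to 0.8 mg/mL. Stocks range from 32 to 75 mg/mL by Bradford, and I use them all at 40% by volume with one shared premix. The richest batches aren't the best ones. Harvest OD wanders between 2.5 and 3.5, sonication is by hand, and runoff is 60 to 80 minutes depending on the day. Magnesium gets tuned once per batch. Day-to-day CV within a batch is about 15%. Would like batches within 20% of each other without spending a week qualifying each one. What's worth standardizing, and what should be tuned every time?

Standardize extract protein in the reaction first. At 40% by volume, you're running anywhere from 13 to 30 mg/mL, and the richest batches may be past the optimum for your premix. Denser extract can need more NTPs, so fixing the protein level also helps one premix suit every batch. Dilute samples of all six to 32 mg/mL with extract buffer and compare them on one plate, retuning magnesium. If the spread narrows, make that your standard stock concentration. Run one rich batch at 10, 13, 17 and 22 mg/mL final to check the target.

Next, fix lysis, since hand sonication is probably your largest preparation variable. Use 1 mL buffer per gram of wet cells, a clamped probe, an ice-water bath and the same volume and delivered joules. Harvest at OD 2.8 to 3.2 and time the runoff at 60 minutes.

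For each batch, measure protein and tune only magnesium, using five points 2 mM apart in triplicate. That takes one overnight plate. Revisit potassium only if a batch misses.

Your 15% daily CV would obscure a 20% limit, so score against a frozen reference extract on the same plate, using single-use premix aliquots and one plasmid prep. Also run one standard terpene reaction, because reporter yield won't capture differences in cofactors or background metabolism.

For the summer itself, I'd pool enough passing extract for everyone, tune it once and refreeze it in aliquots after checking that it tolerates the extra thaw. That removes batch variation from the students' comparisons.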